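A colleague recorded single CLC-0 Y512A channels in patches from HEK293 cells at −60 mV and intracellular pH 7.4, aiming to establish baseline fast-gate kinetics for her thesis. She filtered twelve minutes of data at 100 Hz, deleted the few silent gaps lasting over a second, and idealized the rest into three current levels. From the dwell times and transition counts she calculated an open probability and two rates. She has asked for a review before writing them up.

Zero current arises when both fast gates close or when the shared slow gate does, and Y512A still inactivates frequently. Some slow closures last under 200 ms, so deleting obvious gaps leaves her open probability and opening rate too low. She should plot cumulative zero-current dwells semilogarithmically and fit the initial straight portion for τ₀. She should then remove every zero-current event exceeding 5τ₀, about 50 ms, including its duration and its entry and exit transitions, and recalculate. The briefest slow closures will survive, so C212S would be cleaner for future recordings.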